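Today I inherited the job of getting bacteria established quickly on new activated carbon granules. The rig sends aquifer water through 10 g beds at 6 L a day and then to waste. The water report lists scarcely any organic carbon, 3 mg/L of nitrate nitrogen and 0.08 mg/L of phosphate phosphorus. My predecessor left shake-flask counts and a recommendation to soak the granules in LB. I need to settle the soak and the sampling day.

Growth in a flask reflects one fixed ration of minerals, whereas a flowing bed keeps receiving more. My eight-day supply, concentration × flow × time ÷ dry mass, is about 14 mg of nitrogen and 0.38 mg of phosphorus per gram. That covers the roughly 1.2 mg and 0.26 mg needed for 10 mg of sugar carbon. I will therefore load 24 mg of sucrose per gram, which stays adsorbed and could give several times LB's biofilm, and sample near the temporary peak around day eight. Evidence from other waters is lacking, so I will run an LB bed alongside.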